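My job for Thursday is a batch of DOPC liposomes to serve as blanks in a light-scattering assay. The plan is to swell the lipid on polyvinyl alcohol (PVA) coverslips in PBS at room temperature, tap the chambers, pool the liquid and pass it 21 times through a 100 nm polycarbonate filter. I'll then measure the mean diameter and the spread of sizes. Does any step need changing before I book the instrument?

The harvest deserves a moment's thought. At the salt concentration of PBS, DOPC grows on PVA as tightly packed hemispheres that stay attached to the film, and tapping brings them away in dense clusters. That spoils an experiment in which each giant vesicle has to be imaged or handled separately. For such work I would use a light lipid load and gently pipette 200 µl of buffer up and down just above the surface.

But everything I collect on Thursday goes through an extruder. Forcing the suspension through 100 nm pores breaks up giant vesicles whether they arrive alone or in a bunch, and the sizes I measure will be those of the small liposomes that come out. Whatever holds the clusters together, I have no use for intact, isolated giants at any stage, so a more delicate harvest would gain me nothing.

The plan stands. I'll tap the chambers, pool the suspension, make the 21 passes and take the product to the instrument.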